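A hasty reader takes one glowing marker as proof that a cultured cell expresses all four plasmids it was given. For unknown reasons, many such cells express only some, and counting them understates the output of a fully equipped cell. In general, delivering a treatment to everyone does not establish that it worked in everyone.

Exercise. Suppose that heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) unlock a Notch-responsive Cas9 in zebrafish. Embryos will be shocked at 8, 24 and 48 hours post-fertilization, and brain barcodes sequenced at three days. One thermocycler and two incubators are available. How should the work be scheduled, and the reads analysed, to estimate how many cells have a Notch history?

Solution. Dividing edited barcodes by all barcodes presumes that every cell could record. Those that could not merely swell the denominator. Cells with Cas9 still locked resemble the incompletely transfected ones, so Notch history will be underestimated. The resemblance is only in the counting: extra DNA does not rescue lipid transfection, whereas more frequent induction does help here.

Three spaced shocks seem to add little to the roughly 20% editing from one, probably because CreERT2 appears only briefly. Schedule a 35-minute shock at 37°C at 8 hours, followed by 10 µM 4-OHT overnight. From 24 hours, book the thermocycler for 19 hours. Give each embryo its own PCR tube with 100 µl of drug solution, and run sixteen rounds of 25 minutes at 37°C and 45 at 28.5°C, refreshing after round four. On limited evidence, about 80% of mappable barcodes become edited, without detectable extra deaths. Because deletions enlarge, keep short amplicons during cleanup and report the unmappable fraction alongside the edited one.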